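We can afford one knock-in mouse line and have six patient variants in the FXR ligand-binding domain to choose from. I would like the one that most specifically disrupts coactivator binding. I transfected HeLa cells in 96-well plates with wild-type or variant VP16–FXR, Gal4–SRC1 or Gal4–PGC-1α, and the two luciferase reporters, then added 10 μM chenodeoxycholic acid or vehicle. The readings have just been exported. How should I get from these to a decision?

First, repeat the wild-type assay with and without cotransfected, unfused RXRα. In HeLa cells, normal FXR can appear unable to recruit either coactivator with your ligand unless RXR is supplied, despite Gal4 taking care of DNA binding. You cannot recognize a defective variant against an unresponsive reference.

Try a range around 5 ng per well with total DNA held equal, and include obeticholic acid as a stronger agonist. Dose at 24 hours and read at 48. The benefit is documented for only two coactivator constructs, so let this pilot settle what yours need.

Next, rerun all six variants at the lowest RXR level that gives a solid, repeatable wild-type response. Refer each firefly/Renilla value to vehicle for the identical plasmids, examine the baselines, and include an empty VP16 control containing RXR.

Keep both coactivators, because a variant may lose SRC1 and retain PGC-1α. Finally, test any variant that loses signal against Gal4–RXR in a separate dimerization assay. Your best mouse candidate still pairs with RXR but recruits poorly in its presence.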